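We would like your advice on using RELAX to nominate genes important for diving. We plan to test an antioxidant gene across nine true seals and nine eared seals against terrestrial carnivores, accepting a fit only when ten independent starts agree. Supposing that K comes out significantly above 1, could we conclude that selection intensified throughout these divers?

An unstable fit is the common fear with RELAX, but ten agreeing starts would answer that reasonably well. The difficulty is that "throughout" draws a conclusion about every part from a combined measure, in which opposing changes offset each other. Antibiotic-treated bacteria, for instance, can shift their Raman spectra in opposite directions, and the average shows only what remains after cancellation.

Your families could also be pulling against each other, and you might nominate a general diving gene that one family is actually under less pressure to maintain.

Significant overall intensification can coexist with significant relaxation in one family, so the conclusion would be provisional. Please send us two further labelled trees, each marking one family and its internal branches as test, with the other unlabelled and the terrestrial reference explicitly identical. We will correct for multiple tests and compare K. Keep the general claim only if both estimates exceed 1.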